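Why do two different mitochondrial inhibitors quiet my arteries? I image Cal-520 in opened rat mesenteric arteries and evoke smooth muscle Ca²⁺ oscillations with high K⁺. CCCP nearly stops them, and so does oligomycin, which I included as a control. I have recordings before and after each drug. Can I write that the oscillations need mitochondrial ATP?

**Best answer:** Most people would start by blaming ATP, since both drugs stop its mitochondrial synthesis. But oligomycin can also raise reactive oxygen species (ROS), which suppress oscillations, mimicking CCCP by another route.

Repeat vehicle, oligomycin and CCCP with and without the mitochondrial antioxidant MitoTEMPO (10 µM), measuring total ROS and superoxide. Compare inhibition, calculated as 1 − after/before. If only oligomycin's effect shrinks, ROS contribute to it. If inhibition remains, confirm that the ROS rise was prevented, then measure ATP. Labs report mixed results, so check this in your arteries.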